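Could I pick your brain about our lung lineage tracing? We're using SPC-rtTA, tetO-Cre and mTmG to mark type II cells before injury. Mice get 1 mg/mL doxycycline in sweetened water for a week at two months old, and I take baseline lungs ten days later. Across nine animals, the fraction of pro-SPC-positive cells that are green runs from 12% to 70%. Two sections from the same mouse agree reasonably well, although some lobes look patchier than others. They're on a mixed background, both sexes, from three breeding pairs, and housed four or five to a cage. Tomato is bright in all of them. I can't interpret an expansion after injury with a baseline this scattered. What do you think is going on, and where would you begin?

My best bet is uneven dox intake on top of mosaic SPC-rtTA expression. I'd work through these:

1. Sort your nine results by cage, sex and parents. Cage effects suggest delivery, while family effects suggest background, transgene dosage or silencing.
2. Try 625 mg/kg dox chow for two weeks in four or five littermates. If labeling tightens, it was delivery. Persistent patchiness suggests mosaicism, so breed from the best pair.
3. Include undosed triple transgenics, because this system can leak and label developmental clones.

Count the same lobes in every mouse, sampling several levels. If the scatter persists, switch to Sftpc-CreERT2 with four or five daily tamoxifen doses of 75 to 100 mg/kg, and wait three weeks before injury. It usually labels most type II cells consistently.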